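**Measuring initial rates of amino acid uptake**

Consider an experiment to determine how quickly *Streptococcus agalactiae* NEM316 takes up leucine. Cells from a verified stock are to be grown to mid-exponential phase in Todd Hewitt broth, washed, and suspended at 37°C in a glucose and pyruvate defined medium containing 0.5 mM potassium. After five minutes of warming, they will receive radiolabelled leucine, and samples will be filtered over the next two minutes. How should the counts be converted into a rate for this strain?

Fit a straight line to the early time points and normalize its slope to the amount of cells. First subtract the counts retained by a cell-free filter and correct for counting efficiency. Divide by the specific activity of the leucine, allowing for any unlabelled leucine in the medium, to obtain nanomoles per filter. Plot these amounts against time, and use only the portion before the curve bends.

This medium does call for care when NEM316 is propagated in it. Within three overnight cultures, it enriches mutants of *fabT*, the gene for the fatty acid synthesis repressor, so the population measured may differ genetically from the stock. Such enrichment takes generations of growth. Here the cells multiply in Todd Hewitt and spend just seven minutes in defined medium, which allows no appreciable growth. The population on the filters is therefore the one harvested from the broth, and the protocol needs no additions.

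Average the slopes from independently grown cultures, and report the strain's uptake rate in nanomoles per minute per milligram of cell protein.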